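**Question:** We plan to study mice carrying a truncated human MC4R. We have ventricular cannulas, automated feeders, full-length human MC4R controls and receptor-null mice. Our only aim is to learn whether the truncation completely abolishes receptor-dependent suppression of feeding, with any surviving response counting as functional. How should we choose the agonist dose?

**Best answer:** Judging a modified component by a downstream response can mislead, because strong stimulation brings weak and normal components to the same maximum. Human MC4R knock-ins, for example, respond poorly to about 40 pmol of α-MSH but normally to about 200 pmol.

That causes an error only when you need to distinguish partial function from full function. You put both in one category, and no amount of agonist can drive a response through a dead receptor.

Use a customary strong dose, such as 1 nmol of melanotan II, against vehicle. Inject two hours before darkness, measure five-hour intake relative to baseline, and ask whether the truncation line shows more suppression than the nulls.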